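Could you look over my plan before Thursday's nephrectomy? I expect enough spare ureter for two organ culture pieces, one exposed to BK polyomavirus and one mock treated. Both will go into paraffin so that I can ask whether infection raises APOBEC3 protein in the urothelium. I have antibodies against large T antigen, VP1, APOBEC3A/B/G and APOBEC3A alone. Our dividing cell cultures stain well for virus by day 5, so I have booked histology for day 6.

Move that booking to about day 21 for both pieces. In quiescent urothelium, APOBEC3 becomes detectable late, when damaged infected cells are being pushed out of the surface. Day 6 would probably give you a misleading negative. Even at day 14, both viral proteins can be widespread with almost no APOBEC3. Plenty of infected cells will remain at three weeks.

Cut several levels, since the response is patchy, and confirm that you have nuclear inclusions, dissolving nuclei and departing VP1-positive cells. Co-label each APOBEC3 antibody with a viral marker, and include a positive staining control. Then score infected cells, their virus-negative neighbours and distant cells separately against the mock. Expect most of the signal in the neighbours. Staining with only the broad antibody suggests APOBEC3B without proving it.

Day 21 rests on limited evidence, so let this donor guide the next. If you see virus without extrusion or APOBEC3, go later, provided the mock is healthy. If the epithelium is mostly destroyed, go earlier.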